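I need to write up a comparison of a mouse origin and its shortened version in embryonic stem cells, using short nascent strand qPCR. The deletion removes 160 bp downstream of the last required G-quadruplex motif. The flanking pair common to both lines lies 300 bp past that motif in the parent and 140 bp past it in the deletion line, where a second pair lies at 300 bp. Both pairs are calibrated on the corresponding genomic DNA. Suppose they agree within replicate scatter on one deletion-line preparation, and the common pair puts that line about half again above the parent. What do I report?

My concern with a deletion like this is that it carries the amplicon toward the motifs. For a shortened β-globin origin in chicken DT40 cells, measuring less than 200 bp closer gives about twice the signal, so a common primer pair can show a gain that mostly reflects position. The remedy is to compare constructs at the same distance from the last required motif.

That effect isn't established for this mouse origin, so what counts is how my own construct behaves. I have the right comparison for that. The second pair sits at 300 bp, the parent's spacing, and the common pair sits at 140 bp. Both are calibrated, and both are read on the same nascent strand preparation. A gap beyond replicate scatter would mean that my choice of amplicon matters.

They agree, so either amplicon gives the same answer for this construct. I have no reason to redesign primers or scale anything down. I'll report the roughly 1.5-fold signal from the common pair, with the second pair's agreement alongside it.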